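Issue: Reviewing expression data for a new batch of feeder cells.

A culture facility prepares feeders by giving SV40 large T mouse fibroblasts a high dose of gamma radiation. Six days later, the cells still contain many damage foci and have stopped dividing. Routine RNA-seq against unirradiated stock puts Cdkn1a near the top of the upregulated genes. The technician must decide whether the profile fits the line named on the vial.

A quick verdict of "wrong cells, since this line cannot respond through p53" could discard a good batch. Large T leaves the p53 gene present, and heavy, unresolved damage may overwhelm its inhibition of the protein.

Check whether Mdm2 and Gdf15 also increase and whether the ranked genes show Hallmark p53 enrichment. A coordinated rise with arrest is compatible with the label. Support for this comes from limited work on uncapped telomeres, so verify it for radiation by running qPCR on irradiated and untreated cells from an authenticated vial.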